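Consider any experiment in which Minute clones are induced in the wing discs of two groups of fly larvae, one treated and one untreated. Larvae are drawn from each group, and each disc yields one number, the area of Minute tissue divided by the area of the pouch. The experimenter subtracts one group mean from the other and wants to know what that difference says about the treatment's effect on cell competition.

Each disc comes from a male, with mean coverage M, or a female, with mean F. For Minute clones, M lies well below F. Neutral clones lack this gap and autosomal FLP preserves it, so induction is an unlikely cause.

A sample with male fraction p has expected mean pM + (1 − p)F, or F − p(F − M). Mixing also adds p(1 − p)(F − M)² to the average within-sex variance.

Suppose that treatment adds t in both sexes. The expected difference between treated and control samples is then t + (p_control − p_treated)(F − M). The second term remains even when the treatment does nothing. Sexing larvae and comparing within one sex removes both that term and the added variance. Sharing a heat shock likewise cancels the batch baseline.

Even t combines growth and death. Therefore, also measure the apoptotic fraction of losers at borders and centres through the full tissue depth. Border death is not detectably sex-dependent, so the gap need not mean stronger competition. Since the evidence comes from one laboratory, estimate F − M in your own sexed siblings.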